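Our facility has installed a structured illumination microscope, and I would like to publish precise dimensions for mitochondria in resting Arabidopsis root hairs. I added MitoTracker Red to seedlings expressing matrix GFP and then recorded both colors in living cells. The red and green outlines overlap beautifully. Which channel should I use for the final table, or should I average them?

Use the green channel from a fresh set of unstained seedlings. MitoTracker Red can yield larger, more elongated mitochondria than protein labels alone. If it actually lengthens an organelle, the GFP inside fills the new shape and your colors still overlap. Finer resolution just records that shape more sharply. Larger red outlines would suggest a labeling or imaging artifact, but matching ones do not clear the dye.

Support for this effect is narrow and its cause is unproven, so test your preparation if you want to keep the existing images.

1. Divide GFP seedlings between dye and solvent alone, with equal incubation, washes, illumination and time under the coverslip.
2. Reconstruct and segment the green images identically.
3. Average the per-seedling median lengths in each group and calculate percentage bias as 100 × (stained / mock − 1).
4. Accept the staining only if the confidence interval across seedlings rules out errors that matter for your table. If bias appears, use less dye for less time and retest.

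Because GFP can also affect morphology, verify the key dimensions with an outer membrane reporter.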